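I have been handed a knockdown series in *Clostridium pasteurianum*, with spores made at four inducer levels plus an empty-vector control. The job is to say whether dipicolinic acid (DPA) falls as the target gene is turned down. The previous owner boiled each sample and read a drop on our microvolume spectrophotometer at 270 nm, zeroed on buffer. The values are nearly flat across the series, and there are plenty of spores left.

What would a flat line actually tell me? The instrument adds up everything that absorbs at 270 nm, including nucleotides and protein. If the knockdown spores carry more of that material, they could have almost no DPA and still match the control. Zeroing on buffer removes none of it. I only know of this happening in *C. difficile* mutants, so I will treat the question as open.

What I need most is an unboiled partner for every sample. A single empty-vector control won't do, because background could change with both induction and batch.

I will get about three independent preparations per condition and count spores per OD600 unit, since less refractile spores would throw off my normalization. From each I will make two 1 ml aliquots of about 2 × 10^7 spores. One boils for an hour while the other sits at 37°C. After pelleting, I will read both supernatants and write down the raw values and boiled minus unboiled. The short optical path may make these dilute extracts hard to read, so I will keep a cuvette handy.

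A high unboiled value that hardly moves would be suspicious, but it could also be leaked DPA. Terbium will separate those explanations. I will add 10 µl of every supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, wait 15 minutes, and measure fluorescence at 545 nm with 270 nm excitation. Standards go in the same buffer, and I will avoid phosphate because it can suppress the signal.

Within the linear range, DPA per spore is (boiled − unboiled concentration) × extract volume / spore count. If spiked DPA is recovered, fluorescence wins any disagreement. Substantial unboiled fluorescence would suggest leakage or early germination.

Before calling the series normal, I will also check wet-heat survival, density and the OD600 drop during germination. If DPA is missing, I will sporulate again with 100 µg/ml DPA. Rescue would implicate synthesis, while no rescue would only hint at uptake.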